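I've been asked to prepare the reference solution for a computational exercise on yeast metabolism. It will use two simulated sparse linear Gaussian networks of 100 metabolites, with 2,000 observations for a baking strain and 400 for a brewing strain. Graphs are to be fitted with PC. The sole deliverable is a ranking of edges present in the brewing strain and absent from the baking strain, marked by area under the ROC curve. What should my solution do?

Ordinarily I'd thin the bigger dataset to the size of the smaller, a habit that disappoints when the edges being sought belong only to the bigger one. For those, bootstrapping both at their original sizes gives an equal or higher ROC area, so the thinning earns nothing.

Which edges am I after, though? Only the brewing strain's, and that is the set with 400 observations. In this direction the familiar size matching ties or comes out ahead on the very metric being marked. A fivefold ratio, PC and sparse Gaussian networks of this size all sit within the range where that holds. I should mostly expect a tie, with any benefit showing up chiefly for oriented edges.

So I'll resample the 400 brewing observations with replacement many times, and take equally many sets of 400 baking observations without replacement. After running PC on each, I'll score every edge by its share of brewing graphs minus its share of baking graphs. I'm going ahead with matching as usual.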